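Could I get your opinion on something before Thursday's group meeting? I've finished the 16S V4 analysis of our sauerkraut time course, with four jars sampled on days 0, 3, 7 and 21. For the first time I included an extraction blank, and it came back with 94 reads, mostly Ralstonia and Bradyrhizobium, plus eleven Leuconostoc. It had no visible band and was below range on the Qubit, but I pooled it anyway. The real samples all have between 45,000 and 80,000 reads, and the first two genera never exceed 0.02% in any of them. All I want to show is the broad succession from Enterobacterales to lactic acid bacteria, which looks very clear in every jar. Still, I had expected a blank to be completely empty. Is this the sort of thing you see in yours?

Yes, that is a normal, clean blank, and your succession result stands. Blanks are rarely empty, and 94 reads against at least 45,000 is negligible. Pooling it without a band was the right thing to do.

Ralstonia and Bradyrhizobium are classic reagent contaminants, and at 0.02% or less they cannot affect your pattern. The eleven Leuconostoc reads are most likely slight carryover or index misassignment from your samples. Keep Leuconostoc in the analysis, since it is a real player in sauerkraut, and don't subtract the blank.

For Thursday, show the succession for each jar and add one line: "The extraction blank gave 94 reads, versus 45,000 to 80,000 per sample, and its main genera never exceeded 0.02% in any sample."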